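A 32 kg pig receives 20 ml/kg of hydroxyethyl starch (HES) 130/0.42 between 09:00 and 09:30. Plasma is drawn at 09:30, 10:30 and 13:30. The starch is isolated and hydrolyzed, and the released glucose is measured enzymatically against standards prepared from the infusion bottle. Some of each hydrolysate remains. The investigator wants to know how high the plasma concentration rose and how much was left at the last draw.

Reading directly from those standards would underestimate even the 09:30 concentration. To see why, let T be total glucose units and DS the fraction carrying hydroxyethyl groups. The enzymes see only the remainder:

U = T(1 − DS).

Calibration assumes the bottle's substitution, DS₀, and therefore infers a total of U/(1 − DS₀). An o-toluidine assay detects all of T. Dividing gives:

o-toluidine HES / enzymatic HES = (1 − DS₀)/(1 − DS).

This equals one only while the polymer is unchanged. By 09:30, however, cleavage and elimination have been operating for half an hour, and most of the rise in DS is over. If DS moves from 0.42 to 0.52, the ratio is 0.58/0.48, or about 1.2. Expect an excess of roughly 15–30% at all three draws.

Therefore, assay the remaining hydrolysates and standards with o-toluidine and report those concentrations throughout. Never force agreement at 09:30. Check agreement in freshly spiked, ice-cold blank plasma instead. The range has a narrow evidence base, so measure each sample's own ratio.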